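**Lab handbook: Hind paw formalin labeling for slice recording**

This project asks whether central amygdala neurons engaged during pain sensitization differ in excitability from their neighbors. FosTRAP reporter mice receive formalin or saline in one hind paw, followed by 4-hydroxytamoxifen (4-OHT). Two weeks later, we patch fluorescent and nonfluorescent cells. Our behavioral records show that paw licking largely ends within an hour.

1. **Habituate mice for five days.** House them singly from three days before labeling until one day after, to limit unrelated activity.
2. **Inject paws at 9:30 without general anesthesia.** Anesthetics activate central amygdala neurons.
3. **Wait until 14:30 to give 4-OHT.** This step matters most. Dosing as licking ends risks tagging cells excited by handling and the needle, which look identical under the patch pipette. Their CreER takes hours to clear, while formalin keeps driving the amygdala.
4. **Use 50 mg/kg intraperitoneally.** Prepare it fresh at 5 mg/mL in saline with 5% DMSO and 5% Tween-80. Oil changes drug release and requires retiming.
5. **Verify the interval before recording.** Five hours is not a proven optimum. Run both treatments with two-hour and five-hour waits, plus 4-OHT alone. Adopt the wait that brings saline close to 4-OHT alone and preserves strong formalin labeling, even if fewer cells glow.
6. **Describe the cells as active during the transition to sensitization.** Neurons that fired only during acute pain may be missed.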